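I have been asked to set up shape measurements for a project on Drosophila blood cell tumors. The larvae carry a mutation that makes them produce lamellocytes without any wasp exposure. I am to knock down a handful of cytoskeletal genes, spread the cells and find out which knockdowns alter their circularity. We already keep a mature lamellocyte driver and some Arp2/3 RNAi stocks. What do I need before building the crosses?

I need a control that actually changes this cell type. In larval lamellocytes induced by Leptopilina boulardi, frl, Rac2 or Cdc42 knockdown produces stellate cells. Arp2/3 or WAVE knockdown leaves them looking normal, even though it deforms plasmatocytes. Our Arp2/3 stocks could therefore make me abandon a sound assay.

In those wasp-induced cells, Tep4-Gal4 also drives effective RNAi, despite being known for progenitor expression. My cells arise differently, so I will take both points as working assumptions and run a small comparison before building every stock.

I will put frl and luciferase RNAi under Tep4-Gal4 and under our usual driver in the mutant background. At matched spreading times, I will compare Frl staining and circularity (4π × area/perimeter²) in Atilla-positive cells. If neither driver works, I will troubleshoot the RNAi line and assay.

I expect Tep4-Gal4 with frl RNAi to give weaker staining and lower circularity than luciferase. If it does, I will build the panel with Tep4-Gal4 and keep frl as the positive control. If only our usual driver does, I will build it with that one.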